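How much of an inhibitor's effect belongs to the target on its label? In flowing blood, GsMTx-4 is used to block force-sensitive channels, but it also dampens a platelet ATP receptor. Both support clot growth, so the drop in clot volume can overstate what force sensing contributes.

In sea urchin embryos, Smad6 is used to block the developmental signal BMP. At higher doses it also suppresses Nodal signalling, probably through related components, and a tissue that both signals restrain spreads much further. Each experiment delivers two effects under one name.

Users of our oocyte facility may face a question like this.

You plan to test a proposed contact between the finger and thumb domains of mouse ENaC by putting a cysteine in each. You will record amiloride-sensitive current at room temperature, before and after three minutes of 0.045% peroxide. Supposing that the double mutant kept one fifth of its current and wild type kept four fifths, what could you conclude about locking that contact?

Your calculation would also put a single name on a treatment's entire excess effect, and related reactions that lower the same readout would be swept in. Crosslinking is your labelled target. The counterpart of the ATP receptor or Nodal is either new cysteine oxidizing without its partner. You could report 75% inhibition relative to wild type, but locking might account for considerably less.

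Peroxide can strongly inhibit ENaC through one unpaired engineered cysteine, producing a loss that DTT cannot repair. Because both reactions use the same thiol, you cannot simply block the unwanted target first, as you can in platelets.

We therefore ask you to bring both single mutants. With R as the fraction of current remaining, compare the double with R_single1 × R_single2 / R_wildtype. This correction is approximate, so also treat fresh cells of all four constructs with 1 µM copper sulfate for about 40 seconds. That pulse can link a pair without inhibiting controls, though each new site needs checking. Confirm that the double mutant's change outlasts washout and reverses with one minute of 10 mM DTT, then quote the effect from whichever reagent perturbs your controls less.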